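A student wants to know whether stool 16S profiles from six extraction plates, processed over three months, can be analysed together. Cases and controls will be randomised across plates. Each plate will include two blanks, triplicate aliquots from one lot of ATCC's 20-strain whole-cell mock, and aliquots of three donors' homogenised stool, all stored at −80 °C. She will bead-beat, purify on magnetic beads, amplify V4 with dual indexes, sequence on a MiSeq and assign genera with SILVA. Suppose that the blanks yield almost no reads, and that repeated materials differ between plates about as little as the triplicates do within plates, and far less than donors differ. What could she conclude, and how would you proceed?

Pooling depends on whether processing on different plates shifts the profiles enough to distort the biological comparison. Her repeated materials pass through extraction, amplification and sequencing, so they should register drift in any of those steps over the three months.

A mock alone could be falsely reassuring because it lacks stool's inhibitors and complexity, but the three homogenised stools cover that gap. Using whole cells also tests bead-beating, where variation would change the balance between tough and easily lysed organisms. A single mock lot and aliquots held at −80 °C make changes in the reference materials unlikely, and deterioration would tend to create differences between plates. Nearly empty blanks argue against substantial reagent contamination or widespread cross-talk. They cannot exclude occasional transfer between wells, but stool's high biomass limits its impact.

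Agreement between plates does not establish accuracy, since lysis, V4 primers and genus assignment may impose the same bias everywhere. That shared bias is no obstacle to combining plates. Disease effects may also be much smaller than differences between donors, so the donor comparison alone would be weak reassurance. However, between-plate variation is also about as small as within-plate variation, and randomisation keeps any remaining shift from systematically following case status, including for rare genera absent from the controls.

With those results, she could conclude that plate adds little detectable variation beyond ordinary technical noise in genus-level profiles, with the strongest evidence for genera well represented in the repeated materials. I am fairly confident that the risk from pooling is low, and I would go ahead as planned and analyse the six plates together.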